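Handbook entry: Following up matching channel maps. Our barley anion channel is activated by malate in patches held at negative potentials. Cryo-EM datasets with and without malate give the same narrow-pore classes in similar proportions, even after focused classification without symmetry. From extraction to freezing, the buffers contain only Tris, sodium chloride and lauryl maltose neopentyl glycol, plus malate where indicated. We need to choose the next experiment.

The usual next move is to restore a bilayer and voltage, which can mislead when cholesteryl hemisuccinate occupies the malate sites in both samples. These buffers never contained that additive, so proceed normally.

1. Reconstitute the channel into liposomes, because micelles may not support opening.
2. Confirm malate-dependent flux, because damaged protein would also give matching maps.
3. Impose and verify a negative potential, because the recordings had one and the grids did not.
4. Image with and without malate at each potential tested, including zero, to separate ligand effects from voltage effects.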